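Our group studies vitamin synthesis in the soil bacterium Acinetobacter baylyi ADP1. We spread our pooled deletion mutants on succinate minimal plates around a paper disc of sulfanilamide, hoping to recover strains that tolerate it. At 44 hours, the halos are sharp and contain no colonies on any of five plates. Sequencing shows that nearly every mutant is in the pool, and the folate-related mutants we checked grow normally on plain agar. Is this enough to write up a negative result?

Not yet, because none of those checks shows that you waited long enough. Sulfanilamide is a sulfonamide, and mutants resistant to this class can remain partly inhibited inside the halo, taking about a week to become visible. The two days that suit most other antibiotics can miss them completely. Normal growth on plain agar does not predict this delay, and five plates read early will all share the same error.

Record today's result as inconclusive. Set up library and parent-only plates together, protect them from drying, and count colonies inside the halos daily for at least seven days. The parent plates reveal growth caused by spontaneous mutation or fading inhibition. The one-week guide comes from E. coli on a single medium, so choose your own endpoint from when the library count minus the parent count levels off.

Then sequence the colonies, keep genes recovered at least twice, and retest them with that same incubation. If the halos stay empty, write that no resistance was detected under those conditions.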